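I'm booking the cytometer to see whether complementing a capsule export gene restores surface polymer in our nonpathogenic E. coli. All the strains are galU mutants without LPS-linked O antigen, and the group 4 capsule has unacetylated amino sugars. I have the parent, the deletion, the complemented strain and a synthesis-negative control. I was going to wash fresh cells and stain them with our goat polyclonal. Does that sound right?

Fix them before washing, or loose capsule may shed and make successful complementation look like failure. Gently pellet each culture once, bring it to 2 × 10^7 cells/mL in PBS containing only 0.5% formalin, and rotate overnight at room temperature. Wash and stain the next day. Polyclonal binding can tolerate this, and formaldehyde probably secures the capsule through those amino sugars. The evidence covers a single polysaccharide, so initially stain live aliquots too. Stay with fixation if it improves strength and repeatability while your synthesis-negative and unrelated-serum controls remain unstained.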